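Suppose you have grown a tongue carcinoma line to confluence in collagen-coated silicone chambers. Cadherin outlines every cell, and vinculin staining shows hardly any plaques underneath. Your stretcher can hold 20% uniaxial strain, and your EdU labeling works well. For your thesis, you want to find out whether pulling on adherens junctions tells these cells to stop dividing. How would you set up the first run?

Most people would compare stretched with resting chambers, but that comparison mixes two signals. The membrane also pulls on matrix adhesions and can activate focal adhesion kinase, FAK, whose push toward division may cancel the junctional brake. Those missing vinculin plaques don't rule this out.

So block FAK from your first run. Prepare stretched and static chambers for vehicle, inhibitor, inhibitor plus control knockdown, and inhibitor plus α-catenin knockdown. Why do the knockdowns get the drug? Without it, there may be no effect to abolish.

Add PF-573228, initially 10 µM, two hours ahead, and leave it in, static partners included. Stretch for six hours, then two more with 10 µM EdU. Divide each stretched labeled fraction by its static partner's, and compare log ratios across at least four experiments. A hidden brake gives a ratio near one with vehicle, below one with inhibitor, and near one again once α-catenin is depleted.

Laboratories disagree here, so check your line. Stain basal phospho-Tyr925 FAK to see whether stretch raises it and the drug prevents that rise.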